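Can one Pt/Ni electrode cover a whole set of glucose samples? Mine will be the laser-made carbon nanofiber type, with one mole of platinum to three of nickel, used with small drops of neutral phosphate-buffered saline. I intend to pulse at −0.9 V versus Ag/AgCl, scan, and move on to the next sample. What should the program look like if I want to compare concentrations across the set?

Yes, but your program needs one more line. As written, it lets the oxidation current dwindle with use, so samples at the end can come out low. The negative pulse supplies hydroxide for the reaction but does not avert this decline, which happens at 10 mM glucose and could be different at lower levels.

After five conditioning cycles, each in new buffer, use this loop with unstirred 40 µL drops:

1. Apply −0.9 V for 20 s.
2. Sweep straight away from 0 to +0.8 V and back, trying 50 mV/s first.
3. Stay at −0.2 V for 60 s in the same liquid.
4. Swap the drop.

Step 3 is the important addition. Don't round it to 0 V or use +0.2 V, as both are worse for reuse.

For concentrations of roughly 0.3 to 4 mM, calibrate with the magnitude of the anodic current near +0.7 V divided by the cathodic current near +0.5 V, and dilute stronger samples. Watch the individual currents as well, since dividing can mask losses. Put your standards and samples alike through all four steps.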